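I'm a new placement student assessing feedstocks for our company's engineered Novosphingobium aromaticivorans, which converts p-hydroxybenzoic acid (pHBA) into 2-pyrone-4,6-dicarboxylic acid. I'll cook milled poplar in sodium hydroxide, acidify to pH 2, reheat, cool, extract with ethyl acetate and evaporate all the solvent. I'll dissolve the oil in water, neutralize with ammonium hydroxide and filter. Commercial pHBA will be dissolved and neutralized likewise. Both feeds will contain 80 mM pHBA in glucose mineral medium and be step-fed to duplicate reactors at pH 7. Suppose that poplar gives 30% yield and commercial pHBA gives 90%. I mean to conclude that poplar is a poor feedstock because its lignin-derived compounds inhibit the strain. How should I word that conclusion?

Your alkaline cook releases pHBA from poplar lignin along with other phenolics, but it also strips acetyl groups from hemicellulose and degrades some sugars to small acids. Poplar carries considerably more acetyl than p-hydroxybenzoate, so the liquor probably contains more acetate than your intended substrate.

At pH 2, much of the lignin precipitates, and reheating may turn some sugars into furans. Extraction leaves most sodium salts in the discarded water, so those are an unlikely explanation. Protonated acetic acid and other small organics, however, can follow pHBA into ethyl acetate. Evaporation removes the solvent, but acetic acid boils considerably higher and can persist in an oil, as can less volatile acids.

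When you neutralize, every surviving acid takes up its own share of ammonium hydroxide. The two feeds can therefore match in pHBA and pH while differing substantially in ammonium and organic salts. These pass through your filter and may accumulate with each feeding, inhibiting the strain or changing its metabolism without any involvement of lignin. Filtration could also remove some pHBA, but that does not matter if 80 mM describes the finished feed.

In the reactors, holding pH 7 rules out simple acidity, and agreeing duplicates would make such a large gap hard to dismiss as noise. Other convertible aromatics would tend to raise the apparent yield. Still, yield alone cannot identify an inhibitor or separate the wood from your way of processing it.

Write: “Poplar extract prepared by this procedure gave 30% yield, versus 90% for commercial pHBA, in duplicate reactors. The cause was not identified. Carryover of non-lignin acids and extra ammonium from neutralization is a risk, so these results establish neither inhibition by lignin-derived compounds nor that poplar itself is a poor feedstock.” I am confident in that limit, but unsure of the actual cause.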